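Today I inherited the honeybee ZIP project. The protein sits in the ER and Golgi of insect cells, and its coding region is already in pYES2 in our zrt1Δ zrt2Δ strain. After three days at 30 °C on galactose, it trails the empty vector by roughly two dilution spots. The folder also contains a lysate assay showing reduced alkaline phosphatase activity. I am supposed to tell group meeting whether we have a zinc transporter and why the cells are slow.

The easy story is that the secretory pathway runs out of zinc and growth suffers. But zinc leaving the lumen arrives in the cytosol, and the phosphatase would drop whichever change did the harm. Cytosolic excess seems possible even without Zrt1 and Zrt2. For now, my answer is unresolved.

The experiment I most need is to take zinc away inside the cells. Our EDTA would mainly tie up zinc in the agar, so I will use TPEN. I will pour plain galactose plates and ones with 20 µM TPEN, equalize the cultures, and spot both strains on each. If the vector looks poorly, I will step the concentration down.

When I compare the gaps, I must check that the bee construct outgrows its own spots on the plain plate. Two equally miserable strains prove nothing. Real improvement would favor cytosolic excess, as I would expect neither a starved ER nor an expression burden to benefit from less zinc.

If I have medium left, I will include 3 mM ZnCl₂, since a modest supplement could miss the effect. Recovery would revive the depletion story. Deterioration would fit excess, although without TPEN rescue it could just mean that sick cells dislike another insult. It would not tell me the protein is on the plasma membrane. If neither plate shifts growth, I stay undecided.

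Afterward I will measure both pools in induced cells beside the vector. I will repeat the phosphatase assay with equal lysate protein, following p-nitrophenyl phosphate hydrolysis at 405 nm, and add ZRT1 promoter-luciferase, which falls when cytosolic zinc rises. Both should go down.

On rescue alone, my slide will read "consistent with zinc transport into the cytosol." I am leaning on indirect evidence from one other ZIP, and TPEN is not specific to zinc, so add-back and a transport-dead construct come next. None of these plates establishes where the protein sits in yeast.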